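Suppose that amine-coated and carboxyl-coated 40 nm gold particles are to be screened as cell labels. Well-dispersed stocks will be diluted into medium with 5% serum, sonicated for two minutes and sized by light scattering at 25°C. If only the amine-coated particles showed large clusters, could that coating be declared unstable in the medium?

Both candidates are judged after the same processing, so a poor showing could reflect a mismatch with the process. In molecular simulations, one charge-scaling factor can likewise suit magnesium while making calcium seem a falsely weak binder. Here sonication is the common factor, and a serviceable amine coating might be discarded because of it.

That remains a suspicion for gold. With aminated polystyrene, however, sonication itself can cause aggregation in serum-containing medium, whereas vortexing initially leaves mostly single beads, even at near-zero zeta potential. Before blaming the medium, therefore, split a fresh dilution, vortex one aliquot and sonicate the other. Measure both at once beside a medium blank. If only the sonicated aliquot clusters, repeat the screen with that coating vortexed.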